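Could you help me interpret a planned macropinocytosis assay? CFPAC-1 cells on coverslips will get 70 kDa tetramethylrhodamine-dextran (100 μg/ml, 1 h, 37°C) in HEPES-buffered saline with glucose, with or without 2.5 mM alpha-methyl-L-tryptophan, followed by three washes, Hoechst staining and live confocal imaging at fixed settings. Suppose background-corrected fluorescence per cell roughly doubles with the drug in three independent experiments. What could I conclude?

The dextran assay was established largely in macrophages and Ras-driven cells, including pancreatic cancer lines. It relies on cells taking large gulps of fluid, on 70 kDa dextran favouring those large vesicles, and on outside dye washing away. CFPAC-1 is an adherent, KRAS-mutant pancreatic line, so it fits well. It does make mucins and grow in epithelial patches, which could hold dextran on or between cells. However, the drug would have to add a surface signal as large as the entire control signal within an hour, surviving three washes. That is unlikely, and confocal sections would show it as rims or sheets.

Fluorescence after an hour also reflects retention as well as entry. Slower recycling could contribute, but to explain a doubling alone, controls would have to lose at least half their dextran and the drug would have to stop most of that loss. Increased uptake is the simpler reading. Tetramethylrhodamine is largely insensitive to endosomal pH, so altered acidity is an unlikely explanation too.

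The mechanism needs more care. Alpha-methyl-L-tryptophan blocks SLC6A14, but your saline contains no amino acids, so both groups already lack an external supply. A difference here would not show that the cells are compensating for blocked amino acid import, although it would still be a real drug effect.

You could conclude that the drug roughly doubles dextran accumulation under these conditions, most likely by increasing macropinocytosis, provided the signal lies in large intracellular puncta. Suppression by EIPA and a low signal at 4°C would support that assignment, and a short pulse would separate entry from retention. Attributing it to SLC6A14 would take a knockdown, and attributing it to amino acid deprivation would take a comparison in medium containing amino acids.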